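Seventeen millimetres of clear agar around a norfloxacin disc is enough for a staphylococcus to be reported as treatable with the related drug levofloxacin. But in one species, resistant isolates can clear that bar. Its zones are normally about twice that wide, which is probably why it can lose a good deal and still pass.

Now take gene counting. Growing bacteria carry extra copies of DNA near where replication starts. Using other species' copying speeds, you'd expect hardly any excess in a slow grower. Yet a single insert can look duplicated, probably because copying is slow as well. In each case, we have let the organisms we know stand in for one that differs in the very quantity we're using. Try that thought on some chemistry.

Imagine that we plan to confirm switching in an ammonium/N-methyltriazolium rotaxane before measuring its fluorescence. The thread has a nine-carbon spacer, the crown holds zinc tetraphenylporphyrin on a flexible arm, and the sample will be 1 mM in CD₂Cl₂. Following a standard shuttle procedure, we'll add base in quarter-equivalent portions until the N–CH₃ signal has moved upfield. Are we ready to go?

Ask which molecules gave us that endpoint. They had undecorated crowns, and they correspond to the ordinary staphylococci and the faster copiers. What differs this time is the shielding around the methyl, because we've put a porphyrin within reach. We would be waiting for a peak that never comes, adding base long after the switch was complete.

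No bacterium could tell you where that peak really goes, so learn this: with a flexibly tethered porphyrin, it moves downfield on deprotonation, by about 0.6 ppm. The dication probably folds tightly, laying the porphyrin near the empty triazolium, and shuttling takes that shielding away.

So we change the endpoint. We follow the triazolium C–H to about 1.5 ppm downfield of its starting position, its adjacent CH₂ to 0.7 downfield, and the ammonium's flanking methylenes to 1.2 upfield. When those signals have fully converted, we stop adding base.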